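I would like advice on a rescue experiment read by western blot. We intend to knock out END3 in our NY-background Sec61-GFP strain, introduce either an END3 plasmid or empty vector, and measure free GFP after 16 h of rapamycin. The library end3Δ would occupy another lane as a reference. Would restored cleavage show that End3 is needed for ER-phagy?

Only if the empty-vector cells are alive at harvest. New end3Δ strains are badly damaged by that treatment in both NY and BY backgrounds, so the plasmid could restore cleavage simply by keeping cells alive. Your reference lane won't settle it. The library strain appears much hardier, going by informal comparisons of a single stock. A suppressor is the best guess, but a wrong strain would also fit.

Check the library deletion by PCR, and discard the strain if END3 remains. Compare its high-temperature growth with the parent and two new knockouts. If only the new knockouts are sensitive, plan from them. Most importantly, count their dead cells after 3 and 16 h in 200 ng/mL rapamycin.

Good survival means you can blot. With heavy death, switch to End3/Pan1 auxin degrons, giving 250 μM IAA for 90 min before rapamycin. Score Atg40-Atg11 colocalization in living cells at 3 h, alongside vehicle, pre-rapamycin and IAA-treated wild-type controls, and limit your conclusion to that early step.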